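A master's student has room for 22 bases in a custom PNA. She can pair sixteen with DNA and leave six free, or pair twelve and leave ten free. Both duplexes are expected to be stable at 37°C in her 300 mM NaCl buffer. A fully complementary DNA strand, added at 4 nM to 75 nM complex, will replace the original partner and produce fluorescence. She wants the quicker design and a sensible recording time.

**Which layout should she choose?**

She should leave ten bases free. The rule that six toehold bases are enough belongs to all-DNA systems. With DNA invading a PNA–DNA duplex under her conditions, every added base through ten brings up to roughly twice the speed. Shortening a duplex that remains stable has little effect on the rate.

**How long will the signal take to reach 90%?**

It will take minutes to tens of minutes. Despite PNA's high affinity, the rate constant only approaches 10⁵ M⁻¹s⁻¹. With complex in excess, t90 = 2.3/(k × 75 nM), giving about five minutes, or seventeen with a safer k of 3 × 10⁴ M⁻¹s⁻¹. The all-DNA value of 10⁶ would wrongly promise thirty seconds.

**How should she test that forecast?**

The evidence covers few sequences, so she should measure her own, reading every 20 seconds for at least an hour and confirming the final level independently. Fitting a single exponential gives k_obs, and dividing by 75 nM gives k. Doubling the complex concentration should halve the wait.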